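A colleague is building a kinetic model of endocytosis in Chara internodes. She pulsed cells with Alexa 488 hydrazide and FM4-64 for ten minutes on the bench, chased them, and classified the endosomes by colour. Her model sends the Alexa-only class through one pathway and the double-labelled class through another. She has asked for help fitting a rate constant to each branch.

The second branch may not exist. The wall probably delays the dyes unequally, so a brief warm pulse can create single-labelled endosomes within one pathway. Before fitting, she should load both dyes together for 45 minutes on ice, letting them reach the membrane while uptake is paused, then wash cold and warm the cells. She should compare the share of Alexa puncta carrying FM4-64 with warm loading at an equal chase time. If nearly all now carry both, the extra class probably reflects staining or detection and does not justify its own rate constant.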